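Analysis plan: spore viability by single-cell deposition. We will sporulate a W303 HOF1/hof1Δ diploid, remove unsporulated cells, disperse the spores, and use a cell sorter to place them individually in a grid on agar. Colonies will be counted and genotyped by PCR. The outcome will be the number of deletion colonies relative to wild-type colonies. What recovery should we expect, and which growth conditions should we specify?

Spores will be deposited directly on supplemented synthetic agar with 2% glucose and grown at 25 °C for up to a week. We expect most mutant spores to grow, giving smaller colonies in numbers approaching those of wild type. On YPD, the customary choice, W303 hof1Δ spores can all die at that same temperature, for unknown reasons. A zero there would therefore not establish lethality. We will genotype colonies of every size, maintain the mutants under the recovery conditions, and base our viability conclusion on the synthetic plates.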